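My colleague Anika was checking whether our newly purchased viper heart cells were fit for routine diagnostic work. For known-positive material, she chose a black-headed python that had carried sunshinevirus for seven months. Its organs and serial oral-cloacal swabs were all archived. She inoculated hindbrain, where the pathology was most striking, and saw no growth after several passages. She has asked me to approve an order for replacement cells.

Culturing the worst lesion is customary, but in prolonged sunshinevirus infection the brain may yield nothing even on good cells. Her result therefore cannot condemn this batch.

Before reordering, she should measure the archived swabs by qPCR and inoculate the richest, clarified and filtered at 0.45 µm, using antibacterial and antifungal medium. A second culture should receive clarified liver and kidney homogenate. Syncytia confirmed by supernatant qPCR would show that the cells work. This advice rests on limited experience in carpet pythons, so she should check it for this species by running both specimens on proven cells too.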